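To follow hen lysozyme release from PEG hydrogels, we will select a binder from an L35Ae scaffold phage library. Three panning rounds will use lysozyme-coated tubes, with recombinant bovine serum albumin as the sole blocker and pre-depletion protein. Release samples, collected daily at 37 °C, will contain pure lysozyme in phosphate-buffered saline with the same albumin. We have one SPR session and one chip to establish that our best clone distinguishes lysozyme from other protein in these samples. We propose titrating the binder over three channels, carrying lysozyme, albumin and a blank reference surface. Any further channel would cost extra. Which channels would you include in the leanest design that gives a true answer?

SPR records a refractive index change near each surface, whereas the required conclusion is that the binder prefers lysozyme to every other protein in a release sample. The first link is whether the surfaces represent that sample. It contains only lysozyme and albumin, and recombinant albumin brings no immunoglobulins or other serum proteins. A homologous lysozyme or an unrelated protein would therefore test a discrimination that the assay never requires.

The albumin channel might seem dispensable after pre-depletion. However, depletion is incomplete, and albumin is present on the blocked tubes in all three rounds, so an albumin-reactive clone could survive. Since albumin may greatly outnumber lysozyme in late samples, even modest cross-reactivity matters. This channel stays.

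The next link runs from response to binding. Bulk refractive index shifts and adhesion to the chip matrix also produce signal, the latter being plausible for a scaffold derived from a ribosomal protein. The blank reveals both. Using albumin as the reference would save a channel but subtract away the very binding under examination. A flat albumin trace could also reflect too few immobilised molecules, because albumin is about 4.6 times heavier than lysozyme and equal immobilisation responses give unequal numbers of targets.

Finally, binding might partly reflect lysozyme's positive charge. A second basic protein would probe that mechanism, but no such competitor occurs in these samples. Incubation at 37 °C introduces no new protein, and lysozyme is stable enough that a denatured lysozyme channel is not justified for this specificity question.

Use the three proposed channels: lysozyme, the same recombinant albumin and the blank reference. Immobilise the two proteins at roughly comparable molar densities and titrate the binder across all three. Confidence is high that this design answers the stated question without a further channel.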